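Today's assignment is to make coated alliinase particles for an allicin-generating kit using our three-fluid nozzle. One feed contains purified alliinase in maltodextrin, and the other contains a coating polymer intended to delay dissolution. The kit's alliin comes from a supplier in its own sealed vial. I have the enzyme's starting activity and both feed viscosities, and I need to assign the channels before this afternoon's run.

An enzyme core causes trouble when alliin shares the droplet, probably because it diffuses into the wet center and reacts before drying ends. In that case I would feed alliin inside and enzyme outside. Here the alliin stays in its own vial, so the enzyme has nothing to consume in the dryer.

I can use the ordinary coating arrangement, with alliinase through the inner channel and polymer through the outer. I will dry gently, then check retained activity and dissolution time as usual.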